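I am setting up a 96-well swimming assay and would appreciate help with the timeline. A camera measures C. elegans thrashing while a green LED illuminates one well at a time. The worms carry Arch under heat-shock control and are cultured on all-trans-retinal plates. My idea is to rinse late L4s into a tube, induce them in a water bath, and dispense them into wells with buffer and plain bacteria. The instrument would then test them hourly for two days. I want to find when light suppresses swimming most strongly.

Add retinal to the food in the wells, or your time course will probably stay flat. The rinse starts two clocks. Free retinal appears to be inadequate after some 6 hours, and induced Arch is not fully effective until some 12 hours. Earlier feeding cannot bridge that gap.

Induce at 37°C for 30 minutes, then keep the animals at 20°C, dark between tests, with supplemented bacteria. The plate recipe uses 500 µM retinal in the bacteria, but you should pilot the dose in liquid. Look for strong suppression around 12–24 hours, using 550 nm light at 11–16 mW/mm².

If the wells must be free of retinal, recover the worms on supplemented plates for 24 hours before dispensing. You will miss the onset, but the loaded protein should function through the next day.

The timing evidence is sparse and comes from behavior, so run wells with continuous retinal and with worms never given any. Should expressing animals keep swimming, supplement them for 3 hours and retest. Restored suppression indicates that their Arch was unloaded.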